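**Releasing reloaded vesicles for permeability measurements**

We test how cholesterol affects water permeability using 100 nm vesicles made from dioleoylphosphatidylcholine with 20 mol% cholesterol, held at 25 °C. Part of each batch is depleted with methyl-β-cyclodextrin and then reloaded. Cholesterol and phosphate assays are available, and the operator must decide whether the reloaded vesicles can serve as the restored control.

1. Confirm the composition. In red cells, add-back can restore content while rim domains stay missing, so live imaging is also needed. This lipid mixture forms one uniform fluid phase with no such domains to rebuild, so bulk assays suffice.
2. Remove cyclodextrin by gel filtration, because any cholesterol it still carries would inflate the reading.
3. Divide moles of cholesterol by moles of phospholipid, which corrects for lost vesicles.
4. Release the batch if this ratio matches the untreated value, nominally 0.25, within replicate variation, since the original composition is then restored.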